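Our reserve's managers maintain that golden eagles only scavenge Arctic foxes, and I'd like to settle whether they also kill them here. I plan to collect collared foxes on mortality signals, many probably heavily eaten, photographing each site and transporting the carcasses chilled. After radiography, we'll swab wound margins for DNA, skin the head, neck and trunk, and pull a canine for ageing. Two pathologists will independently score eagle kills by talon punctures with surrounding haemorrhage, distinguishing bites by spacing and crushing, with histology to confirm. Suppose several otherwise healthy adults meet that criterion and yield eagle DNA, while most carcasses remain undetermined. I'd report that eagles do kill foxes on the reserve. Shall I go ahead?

Suppose the managers are right and eagles only ever scavenge: what would these carcasses show? I would expect eagle DNA, torn tissue and perhaps talon holes from gripping during feeding. DNA or punctures alone would therefore settle nothing. Your criterion, though, requires haemorrhage around the punctures, which depends on the fox having had a working circulation when it was seized.

Could something else imitate that? Blood settling after death, or pigment leaking during decay, can resemble bruising. But skinning lets the pathologists see whether bleeding follows the wound tracks, and histology helps separate blood forced into tissue from passive staining. Chilled transport also avoids adding freezing damage. A little seepage is possible just after death, but it is a poor explanation for confirmed haemorrhage around talon wounds in several animals.

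Another predator might make the kill and leave an eagle to deposit DNA afterwards. Here the distinction by spacing and crushing matters, because it ties the bleeding wounds themselves to talons, with DNA as corroboration. Radiography should reveal shot or fractures suggesting another cause. An eagle might also finish off a dying fox, but that is unlikely to account for several otherwise healthy adults, and it would still be killing.

Heavy feeding will destroy evidence, so I expect many undetermined cases. That tends to hide kills, and it takes nothing away from the carcasses that remain readable. It would matter greatly if you were estimating the share of deaths caused by eagles, as would any effect of collars on vulnerability. Your claim is only that killing occurs, and a few sound cases are enough to establish that.

I would go ahead as planned and, given those findings, report that eagles do kill foxes on the reserve. The risk of mistaking scavenging for predation in all of those cases seems small, and I would be confident in the conclusion as you have worded it.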